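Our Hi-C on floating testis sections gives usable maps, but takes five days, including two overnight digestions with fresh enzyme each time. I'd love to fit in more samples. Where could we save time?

The second overnight digestion is the first thing I'd cut, and you may not need the first to run overnight either. In accessible nuclei, most cutting happens within a few hours.

Test this on adjacent sections, comparing your current protocol with one overnight and with four hours, adding fresh enzyme halfway. Decrosslink, run a gel, and measure cutting by qPCR across a few sites, normalized to an amplicon without a site. Take the shortest condition that matches your current one, ideally around 70 to 80% or better. If the second night really helps, penetration is probably limiting, so try 8 to 10 µm sections with good mixing. Digestion can be poor beyond about one nuclear diameter, though the cutoff in testis may differ. Fixing in 1% PFA for four hours at 17°C helps such thin sections hold together.

There are several other places to look for time:

- Fill-in can come down to two hours at 37°C.
- Ligation can come down to eight hours at 25°C. Both steps benefit from longer in sections than in nuclei, so test before trimming further.
- Proteinase K treatment and crosslink reversal can take the overnight slot, where they cost no working time.
- Bead cleanup is faster than phenol extraction and precipitation, and works with a multichannel pipette.
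- Separate biotin removal from unligated ends can often go, provided dangling ends stay low.

That gives you three days. Permeabilize and start digestion on day one, then fill in, ligate and start decrosslinking on a long day two. Purify, shear, pull down and make libraries on day three. If the short digest works, you can fill in on day one and ligate overnight. A commercial kit is another fast route if labor matters more than cost, though it would need testing on sections.

Before switching, sequence old and new versions to a few million read pairs each and compare valid pairs, long-range cis contacts and contact decay. Use sections from the same testis, because a different mix of germ cell stages changes the maps by itself.

For throughput, batching may gain you as much as shortening. Process eight to twelve samples together, freeze the purified ligated DNA, and make libraries from several batches in one plate.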